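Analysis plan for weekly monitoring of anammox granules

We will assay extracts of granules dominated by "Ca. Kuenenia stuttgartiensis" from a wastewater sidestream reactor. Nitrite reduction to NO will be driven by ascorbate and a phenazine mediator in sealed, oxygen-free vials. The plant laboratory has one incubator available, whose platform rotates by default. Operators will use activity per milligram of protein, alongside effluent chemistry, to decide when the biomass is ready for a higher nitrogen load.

A rate obtained on the default setting risks making healthy granules look weak and delaying a load increase, since shaking lowers this activity in Kuenenia preparations. Agitation might damage protein at the liquid surface, or it might carry traces of oxygen into solution. Extra headspace, however, raises activity.

Each 20 mL vial will therefore hold only 0.3 mL. We will calculate specific activity from blank-corrected nitrite loss after two and four hours in darkness at 30 °C. Only runs incubated with the platform stopped will inform loading decisions.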